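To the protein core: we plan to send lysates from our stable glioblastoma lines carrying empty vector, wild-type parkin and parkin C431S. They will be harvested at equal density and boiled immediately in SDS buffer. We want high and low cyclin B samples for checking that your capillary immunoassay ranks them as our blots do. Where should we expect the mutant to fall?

Proteolysis in transit would be the usual concern, but immediate boiling in SDS deals with it.

Your panel resembles one that often misleads, because a mutation intended to remove one function takes away two. C431S loses repression of cyclin mRNA along with ligase activity, so anyone attributing the whole rebound to blocked degradation would overstate that route.

Both losses may well occur in your cells. They matter, though, only when you infer why the level changed. You are comparing two instruments on the same lysates, and cyclin B is the same antigen whichever route raised it.

Send the three samples as planned, at equal total protein. Expect wild type to read low, and C431S to read high, near empty vector.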